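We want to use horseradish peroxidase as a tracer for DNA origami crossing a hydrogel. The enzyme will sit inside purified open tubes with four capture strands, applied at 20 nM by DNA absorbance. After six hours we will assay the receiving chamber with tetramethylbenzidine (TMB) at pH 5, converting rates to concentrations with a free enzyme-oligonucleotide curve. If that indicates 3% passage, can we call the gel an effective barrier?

You would be counting vehicles by the activity of their passengers, using a calibration made without the vehicle. That works only if one vehicle gives the signal of one free reporter. Unoccupied vehicles give none, and a reporter may behave differently once enclosed.

In your design, the input includes every tube, while the output is expressed in free-enzyme equivalents. At pH 5, tubes like these can have about a fifth of the conjugate's molar activity with o-phenylenediamine, and less with TMB. Whether the individual enzymes slow down is unresolved, because occupancy is unknown. If your ratio were a tenth, an apparent 3% would really be 30%, and you would be calling a leaky gel a barrier.

Please don't borrow a correction factor, because experience varies from lab to lab. In well-loaded closed cages, the same enzyme can work 9–10 times faster than when free, with ABTS at pH 7.5. The source of that disagreement remains untested.

Before interpreting passage, measure activity per origami against free conjugate in your receiving buffer and TMB mixture. Reserve some of each loading, dilute it across the range you expect downstream, and take blank-corrected initial slopes. Use that tube curve to calculate passage, and to decide whether 20 nM gives enough signal. Also load and purify tubes lacking capture strands. They should be nearly inactive, and if they aren't, improve the purification first, since a little free enzyme crossing the gel could dominate your reading.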